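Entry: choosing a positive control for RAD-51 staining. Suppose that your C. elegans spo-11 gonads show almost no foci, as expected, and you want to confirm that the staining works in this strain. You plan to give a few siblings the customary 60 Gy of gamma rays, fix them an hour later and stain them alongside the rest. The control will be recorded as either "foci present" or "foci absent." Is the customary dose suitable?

**Assessment.** The dose is suitable. More care is needed when an experiment depends on how many foci form or where they sit. In wild-type mid-pachytene nuclei, 10 to 30 Gy adds roughly 0.7 foci per Gy, about a third of what break yields predict. Labs differ on that number, so anyone aiming for a particular count should check it locally. A dose of 60 Gy also erases the normal enrichment of foci on chromosome arms.

Your control is scored only for presence, so neither effect matters. At 60 Gy, spo-11 mid-pachytene nuclei carry plenty of foci, much as wild-type nuclei do, and a calibration series would not change your decision.

**Reading the slide.** Look in mid-pachytene, since premeiotic and late pachytene nuclei show fewer foci. Clear nuclear foci in irradiated animals, set against nearly blank untreated siblings, show that the stain works. If both groups are blank, examine the antibody and fixation and confirm that the exposure was delivered.

**Action.** Give 60 Gy as planned, fix at one hour, and process both groups with the same antibody mix.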